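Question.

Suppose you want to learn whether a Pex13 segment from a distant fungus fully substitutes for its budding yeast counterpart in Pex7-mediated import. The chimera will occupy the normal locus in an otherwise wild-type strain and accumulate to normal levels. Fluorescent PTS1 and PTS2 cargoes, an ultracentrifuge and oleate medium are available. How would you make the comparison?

Model answer. Poor expression of the chimera is no concern, since its abundance is normal.

The difficulty lies in "fully", because an outcome needing little activity cannot distinguish adequate from complete function. Yeast with a splicing defect, for example, can grow normally until the test gene is weakened enough to make its product scarce. Likewise, ordinary Pex7 levels provide enough slack for a poor substitute to deliver cargo, exaggerating evolutionary conservation.

I would therefore compare the strains at native and lowered Pex7. Using a tetracycline riboswitch, I would seek about tenfold less carrier, equal in both strains by immunoblot and still sufficient for wild-type import. A PTS2 deficit appearing only then, with PTS1 unaffected, would show incomplete substitution. I would also measure Pex7 in 20,000g pellets at native expression, where enrichment would suggest that the chimera traps it.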